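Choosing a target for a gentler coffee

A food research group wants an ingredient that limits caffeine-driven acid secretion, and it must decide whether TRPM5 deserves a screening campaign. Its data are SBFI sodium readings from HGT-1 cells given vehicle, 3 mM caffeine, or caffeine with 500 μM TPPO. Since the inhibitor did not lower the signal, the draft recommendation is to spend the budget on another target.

The recommendation rests on a test that cannot exclude TRPM5. In these cells, 500 μM TPPO produces a caffeine-sized signal of its own, and the mixture gives about twice the usual rise. Nevertheless, most of caffeine's effect disappears when TRPM5 is knocked down. Switching drugs brings other problems, because nicotine depresses baseline sodium and the TRPM4 blocker 9-phenanthrol interferes spectrally with SBFI.

Base the decision on gene silencing.

1. Knock down TRPM5 and TRPM4 separately, include mock and non-targeting controls, and verify by qPCR.
2. Treat every group with vehicle or caffeine, using six wells each in four or more independent experiments.
3. Calculate the response from 30-minute fluorescence ratios as R(caffeine)/R(vehicle) − 1. Keep a channel as a candidate if 1 − response(knockdown)/response(control) is reproducibly positive.
4. Measure proton secretion separately before committing the budget. Losing most of the sodium response may reduce secretion by only a tenth to a third.

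The TPPO warning rests on one dose in one line. It need not extend to secretion assays, where TRPM5 blockers can reduce caffeine's effect, so check each readout with blocker alone.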